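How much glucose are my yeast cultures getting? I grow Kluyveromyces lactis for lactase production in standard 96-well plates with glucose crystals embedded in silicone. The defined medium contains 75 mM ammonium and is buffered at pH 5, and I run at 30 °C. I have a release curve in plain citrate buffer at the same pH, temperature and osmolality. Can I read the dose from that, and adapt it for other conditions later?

Reading from that curve could overstate the dose about twofold. Ammonium roughly halves the measurable glucose from standard plates, with little further change above 20 mM. One possible cause is that ammonia reacts with concentrated glucose in the silicone, making products that assays miss. Whether cells can use them is unknown. Acidity and ammonium may interact, so measure your rate instead of just dividing by two.

1. Fill your own plate type with sterile culture medium, ammonium included, and incubate it as you would the yeast.

2. Assay three separate wells at each time point across the run. Weigh to correct for evaporation, and convert concentrations to glucose mass.

3. Fit m = v × t + m0, with mass m, rate v and time t. Keep m0, which represents the initial burst. Leave out the saturating region above about 13 mg per well.

4. For other conditions, change one factor at a time. Expect faster release when the medium is warmer or lower in osmolality, and roughly two to three times faster release at pH 5 than near neutrality.

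5. Combine the effects as m = v_ref × Π(v_i / v_ref) × t + m0. Here v_ref is your reference rate, v_i is the rate with only factor i changed, and Π means multiplying the ratios.

6. Test predictions on combinations withheld from fitting, aiming for errors within the 10% well-to-well tolerance. Measure any acidic, ammonium-free medium directly.

7. With yeast present, confirm glucose limitation by near-zero residual glucose and a low oxygen transfer plateau after the batch phase.

Refit whenever the plate or medium changes. One high-release silicone barely responds to ammonium, pH or osmolality and has a larger burst, so standard-plate corrections would be wrong for it. The model also does not transfer directly to complex media such as YPD.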